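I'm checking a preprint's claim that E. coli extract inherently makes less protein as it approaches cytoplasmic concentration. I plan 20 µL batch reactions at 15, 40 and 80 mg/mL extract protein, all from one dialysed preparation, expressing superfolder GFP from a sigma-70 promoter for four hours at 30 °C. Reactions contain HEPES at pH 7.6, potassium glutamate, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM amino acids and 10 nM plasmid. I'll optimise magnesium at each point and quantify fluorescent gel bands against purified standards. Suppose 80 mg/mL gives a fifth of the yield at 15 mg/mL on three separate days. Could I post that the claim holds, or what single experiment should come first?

A fivefold drop on three days would be hard to blame on pipetting, but the claim is that concentration itself is responsible. I need to ask what else changes when I add more extract.

Magnesium is optimised at each point, so that is an unlikely explanation. Using one dialysed preparation removes differences between lysates and most carried-over small inhibitors. Gel quantification avoids the optical interference of dense extract, although it still counts only matured GFP. Fixed plasmid could make yield plateau, but would not readily make it fall fivefold.

The energy supply is harder to dismiss. I am raising extract protein more than fivefold while keeping creatine phosphate and creatine kinase constant. Extract contains ATPases and phosphatases that consume fuel whether or not GFP is being made, and dialysis retains them. Although 80 mM creatine phosphate sounds generous, the dense reaction could exhaust it much sooner, accumulating phosphate that binds magnesium as it does so. Optimising the starting magnesium wouldn't correct that drift. The dense extract might therefore start just as fast, or faster, and simply stop early. My four-hour endpoint cannot distinguish this from inherently slow synthesis, and repeating it reproduces the ambiguity.

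Adding more creatine phosphate would also add salt and eventually more phosphate, so a failed rescue would tell me little. Continuous exchange against a large feeding reservoir would replenish substrates and remove waste while retaining the concentrated protein.

I wouldn't post that the claim holds yet. I'd first run one time course at 15 and 80 mg/mL, comparing batch with continuous exchange at fixed reaction volume. I'd measure ATP alongside GFP, since the fixed creatine kinase could limit regeneration even with feeding, and let stopped samples mature in air before running gels. If feeding closes the gap, the deficit belongs to the batch conditions. If synthesis remains slower from the outset with ATP maintained, the claim gains real support. I consider fuel exhaustion a substantial risk, though still unproven.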